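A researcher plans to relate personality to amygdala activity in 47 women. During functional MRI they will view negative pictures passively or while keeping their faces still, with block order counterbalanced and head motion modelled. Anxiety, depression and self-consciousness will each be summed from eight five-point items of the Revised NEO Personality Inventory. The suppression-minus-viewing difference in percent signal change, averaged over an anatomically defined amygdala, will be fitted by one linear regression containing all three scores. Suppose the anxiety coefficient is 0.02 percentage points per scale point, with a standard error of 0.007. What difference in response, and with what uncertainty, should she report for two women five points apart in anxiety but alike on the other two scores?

Anxiety, depression and self-consciousness are all facets of Neuroticism, so the three predictors will be correlated. That raises the question of whether the regression can separate them well enough for the anxiety coefficient to be useful.

Such facets typically correlate at roughly 0.5 to 0.7. This gives variance inflation factors of roughly 1.5 to 2.4, making standard errors about 20 to 55% larger than with unrelated predictors. Severe instability would need correlations nearer 0.9, which is unlikely for eight-item scales that each have their own content and measurement error. More importantly, the standard error of 0.007 comes from the model containing all three scores, so it already includes the cost of their overlap. Had the facets been nearly inseparable, that would have appeared as a large standard error. No further allowance is needed, and a five-point anxiety difference with the other scores equal is realistic on a scale spanning 32 points.

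The estimated difference is 5 × 0.02 = 0.10 percentage points, and its standard error is 5 × 0.007 = 0.035. With 47 women, three slopes and an intercept, there are 43 residual degrees of freedom, for which the critical t value is about 2.02. The 95% margin is therefore 2.02 × 0.035, or about 0.07. The test against zero gives t = 2.86 and a two-sided p of about 0.007. This interval describes the average difference between women with such scores, and any particular pair will vary more widely.

She should report that, at the same depression and self-consciousness scores, a woman five points higher in anxiety is expected to have a suppression-minus-viewing amygdala response that is **0.10 percentage points higher (standard error 0.035, 95% confidence interval about 0.03 to 0.17)**.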